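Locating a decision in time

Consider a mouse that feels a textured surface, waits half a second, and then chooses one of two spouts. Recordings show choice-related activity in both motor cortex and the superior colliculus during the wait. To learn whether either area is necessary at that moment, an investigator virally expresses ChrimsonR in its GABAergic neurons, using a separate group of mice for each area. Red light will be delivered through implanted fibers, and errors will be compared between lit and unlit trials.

Confining light to the wait does not necessarily confine inhibition to it. Suppression can persist well beyond opsin and synaptic decay, so a conventional 40 Hz train may also disturb the choice itself. Each area should therefore receive the lowest rate that silences it. With 2 ms pulses at 2 mW, begin at 10 Hz in cortex and 20 Hz in colliculus, where slower trains may silence only partly. Because these values are provisional, record awake animals at rates above and below them, requiring near silence during the train and prompt recovery afterward.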